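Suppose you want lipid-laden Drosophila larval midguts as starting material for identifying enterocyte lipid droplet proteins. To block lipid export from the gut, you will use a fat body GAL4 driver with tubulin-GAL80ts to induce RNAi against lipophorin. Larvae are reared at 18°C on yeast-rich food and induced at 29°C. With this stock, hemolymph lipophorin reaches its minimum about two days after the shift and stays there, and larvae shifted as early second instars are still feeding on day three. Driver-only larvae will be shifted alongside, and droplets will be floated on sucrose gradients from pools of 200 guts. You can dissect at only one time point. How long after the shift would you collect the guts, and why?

Hemolymph lipophorin reaches its minimum about two days after the shift, but the material I want is the lipid that backs up as a consequence. Some should accumulate while lipophorin is falling, and more should follow for as long as the larvae eat with export blocked. Collecting on day two would catch the beginning of the full block. Day three adds roughly a day of loading, and this stock is known to be feeding then.

Waiting longer has no such support. Once larvae stop eating, lipid input ends, and the approach of metamorphosis brings autophagy and midgut remodeling that could change which proteins float with the droplets. Prolonged overload might also stress enterocytes by day three, but continued feeding argues against severe gut failure, and the aim is abundant material for identification.

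The driver-only larvae will share the food, temperature and GAL4, so none of those should separate the groups. Developmental age might, because lipophorin depletion can slow growth, leaving the controls closer to wandering at the same hour. That would complicate claims about changes in protein abundance caused by knockdown. It matters much less for listing droplet proteins, and it doesn't justify giving up a day of accumulation.

Recovery of lipophorin is not a concern, since the level stays low. Adhering fat body could contribute foreign droplets, but that depends on clean dissection at any time point. Pools of 200 guts should smooth out individual differences in loading, although they cannot compensate for harvesting every animal too early.

I would shift early second instars and collect about 72 hours later. My one precaution would be to take only larvae still in the food with visibly full guts, in both genotypes. I am fairly confident that this will yield more droplets than day two, although the size of the gain is an expectation, because the known time course describes only circulating lipophorin.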